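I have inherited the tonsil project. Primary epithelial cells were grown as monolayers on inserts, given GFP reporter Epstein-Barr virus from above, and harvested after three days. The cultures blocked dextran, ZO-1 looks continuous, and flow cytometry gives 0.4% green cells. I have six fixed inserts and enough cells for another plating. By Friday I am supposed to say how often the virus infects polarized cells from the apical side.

Ordinarily I would quote the flow figure, but dissociation erases where each cell was. Unpolarized cells could be perched on my sealed sheet, catching virus without disturbing dextran exclusion or ZO-1. Counting the top layer would only enrich for them.

So I need positions. I'll stain nuclei, ZO-1 and E-cadherin, mount with spacers, and take full-height confocal stacks of preselected fields at steps of 1 µm or less. I'll trace the sheet with GFP hidden, then view every green cell in XZ and YZ. If its nucleus lies among its neighbors' and it shares their junctional belt, it is integrated. If it sits above the belt with cells underneath, it is overlying. Those get their own tally, as do doubtful cells. My answer is 100 × integrated positives / all integrated cells.

Can I dismiss the overlying ones? Not yet, since the evidence for that artifact is only qualitative, and epithelia can expel infected cells. The new plating must cover unexposed inserts, earlier fixations and apical washes. Green appearing inside the sheet first and above it later would suggest that my endpoint undercounts entry.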